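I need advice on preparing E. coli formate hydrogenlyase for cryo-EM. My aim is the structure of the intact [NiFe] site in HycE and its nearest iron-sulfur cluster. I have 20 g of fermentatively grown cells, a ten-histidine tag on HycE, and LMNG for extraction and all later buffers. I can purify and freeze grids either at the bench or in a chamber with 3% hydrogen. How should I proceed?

People usually worry about a membrane complex aggregating, but keeping LMNG in every buffer takes care of the usual cause.

The choice of gas might give you pause, because conditions that protect cofactors can still release weakly attached subunits. Purifying this enzyme under hydrogen loses nearly all its formate dehydrogenase, FdhF, so people who want that interface work in air.

That trade is worthwhile only when FdhF is the target. Yours is the hydrogenase site, which stays highly active in the chamber and is damaged by air, apparently along with the nearby cluster.

Work anaerobically from lysis through freezing. Extract the membranes with 0.5% LMNG for an hour, and use 0.005% thereafter. Load and wash the nickel resin with 50 mM imidazole, elute, gel-filter, and put the earlier main species on grids.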